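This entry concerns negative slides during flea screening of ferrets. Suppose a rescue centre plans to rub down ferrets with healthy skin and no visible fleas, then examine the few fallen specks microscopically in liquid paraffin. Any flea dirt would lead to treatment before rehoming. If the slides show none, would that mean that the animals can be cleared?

The few specks are what matter, because any contamination would be light. In fingertip brushings from dogs, that is mainly where wet blotting paper gives positives that microscopy does not. Cat combings give about equal numbers by both tests, for unclear reasons, so in ferrets this is a risk to check.

Halve a series of samples, removing hair and bloody crusts, and read the halves blind. Scan one in paraffin at ×40. Spread the other on folded white blotting paper (37 × 100 mm) and, at ×40, mark leftover crusts and dark red, comma-shaped or round particles. Add three drops of sterile water and dry for ten minutes.

Reddish halos from the marked particles indicate dirt. Crust halos are false positives, and halos elsewhere settle nothing. Examine paper-only positive ferrets for bleeding or scratches.

If paper finds additional dirt, first try both tests on halves and treat on either positive, without presuming that this surpasses testing the undivided sample. Run this comparison before clearing ferrets on slides alone.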